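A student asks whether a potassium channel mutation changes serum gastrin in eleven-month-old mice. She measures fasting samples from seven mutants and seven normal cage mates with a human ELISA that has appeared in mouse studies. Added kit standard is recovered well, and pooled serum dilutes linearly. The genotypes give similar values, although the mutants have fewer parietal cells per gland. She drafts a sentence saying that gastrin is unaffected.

She should first test the kit on mice with established hypergastrinaemia.

**1. How should she do this?**

She should assay about four acid-deficient mutants beside four normal mice of the same age, fasted and handled alike. Their geometric mean ratio, with a Welch interval calculated on logs, should show a clear rise of about the expected magnitude. Diluting high serum into the normal range helps establish whether smaller differences are visible.

**2. Why are her existing checks not enough?**

Her spike shows detection of human hormone, and something other than gastrin could produce the linear dilution. A published human kit can still miss a real elevation in mice. Evidence for this is limited and the cause is unsettled, which is why she must test her own kit.

**3. What should she conclude if the known positives read almost normally?**

Her run says nothing about genotype, however narrow its confidence interval. She should measure reserved aliquots by a radioimmunoassay validated for mice. The parietal cell loss is itself a reason for a second assay, because reduced acid secretion tends to raise gastrin.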